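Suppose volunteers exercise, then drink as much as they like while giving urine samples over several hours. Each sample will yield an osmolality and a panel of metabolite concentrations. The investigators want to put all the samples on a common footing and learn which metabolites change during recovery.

Write a reading as C = kO + b, where O is osmolality, kO is the part that dilutes with the urine, and b is any part that does not. Dividing gives C/O = k + b/O.

When b is negligible, we recover k, the quantity we want. When b dominates, the result follows 1/O, and a fourfold drop in osmolality manufactures a fourfold rise. The term b/O cancels between samples of equal osmolality, but biases comparisons between times or treatments that differ in it.

The same equation supplies a test. The slope of log C against log O is near one in the first case and near zero in the second. Plot this for each metabolite, overall and within each time and treatment, and confirm that its peak is quantifiable in the thinnest samples.

A true rise in k can also flatten the plot. Serial dilutions of pooled urine hold k fixed, so an analyte that dilutes properly there deserves a look at its raw levels and timed excretion before removal. Otherwise, try first dropping analytes that are broadly unreliable, or narrow in range and unrelated to O. Divide those that pass.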